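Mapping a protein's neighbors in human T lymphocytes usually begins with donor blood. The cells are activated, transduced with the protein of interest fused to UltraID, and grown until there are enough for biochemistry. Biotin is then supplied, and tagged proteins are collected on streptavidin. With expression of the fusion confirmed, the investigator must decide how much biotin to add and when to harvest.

Begin with 500 µM biotin for 16 hours at 37°C, or about 2 hours when timing matters. The familiar cell-line treatment of 50 µM for 10 minutes can produce nothing detectable in expanded primary T cells, possibly because their own carboxylases compete for the vitamin. Grow the cells in ordinary biotin-containing medium throughout, because withdrawing it can provoke stress responses. These settings rest on limited evidence, so check them against a culture given no extra biotin, and reduce dose and duration as far as a clear signal allows.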